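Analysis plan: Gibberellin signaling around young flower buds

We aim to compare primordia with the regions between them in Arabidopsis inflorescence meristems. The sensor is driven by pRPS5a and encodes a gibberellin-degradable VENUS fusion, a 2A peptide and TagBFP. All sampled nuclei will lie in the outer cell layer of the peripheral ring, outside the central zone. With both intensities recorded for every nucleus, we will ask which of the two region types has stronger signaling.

We will interpret the ratio directly, with lower VENUS/TagBFP meaning stronger gibberellin signaling.

Extra care is needed with this design when a claim of high signaling concerns the meristem center. There the degron-free reporter has a lower ratio, for an unknown reason, and a sensor might overstate signaling. Our sample contains no central nuclei. Across the rest of this meristem, the degron-free ratio for this promoter and fluorophore pair is nearly even, so the dip does not bear on our comparison.

All plants will be imaged with the same settings. Regions will be outlined from tissue shape before ratios are viewed. After background subtraction, we will calculate VENUS/TagBFP for each nucleus and average the values separately for primordia and intervening regions within each meristem. The paired difference will be estimated with its confidence interval, treating each plant as one replicate.

No baseline correction will be applied. If the ratio is consistently lower between primordia, we will conclude that signaling is higher there.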